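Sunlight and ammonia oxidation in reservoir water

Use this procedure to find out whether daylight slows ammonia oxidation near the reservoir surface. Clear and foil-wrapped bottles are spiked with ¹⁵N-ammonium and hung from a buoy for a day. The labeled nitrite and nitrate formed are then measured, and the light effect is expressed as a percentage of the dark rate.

1. Measure ammonium concentration and ¹⁵N fraction in both treatments at deployment and recovery. The standard calculation holds that fraction constant, so greater dilution by unlabeled ammonium in either treatment would bias the comparison, however well replicates agree.

2. Treat an uncorrected gap of 10–15% as provisional. In one lake where bacteria are the main ammonia oxidizers, mild acidification produces a drop that size by the standard calculation and none by nitrite isotope dilution. Light may or may not behave similarly.

3. Try multiplying each rate by its starting fraction divided by the average of its starting and final fractions. This approximates the labeling the organisms experienced. If the gap closes, claim no light inhibition. If it remains, dilution is not responsible, so confirm it with fresh water.

4. If ammonium isotope analysis is unavailable and rates are around 0.5 µM per day, run two sets per treatment. Give one 1 µM each of ¹⁵NH₄⁺ and unlabeled nitrite, and the other 1 µM each of ¹⁵NO₂⁻ and unlabeled ammonium. A few nanomolar per day would barely dilute the nitrite label.

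5. In those sets, measure nitrite and nitrate concentrations and ¹⁵N fractions near 0, 5, 17 and 30 hours. Because neither method is known to be better, report a decrease as supported when both show it, and as unresolved when they conflict.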